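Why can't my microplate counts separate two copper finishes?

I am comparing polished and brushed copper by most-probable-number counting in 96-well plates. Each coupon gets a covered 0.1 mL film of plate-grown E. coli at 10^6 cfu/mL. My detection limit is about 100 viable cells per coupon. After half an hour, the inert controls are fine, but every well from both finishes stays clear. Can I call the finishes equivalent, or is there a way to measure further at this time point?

Calling them equivalent would mistake two lower bounds for equal values. You only know that both give a reduction above about 3 logs, where R = log10(control count / copper count).

Widen the range by loading more cells. At 10^9 cfu/mL you apply 10^8 per coupon and can measure up to about 6 logs. Expected survivors are density × film volume × 10^(−R), so a 4-log kill would leave 10,000.

You might expect so many cells to soak up the copper, but estimates built on that idea can understate killing by two logs or more. On the wet metal, R for E. coli seems to change little over 10^5 to 10^9 cfu/mL.

The bigger risk is switching to liquid culture for the extra biomass, because those cells survive copper better. Scrape more plates into 1/500 nutrient broth and keep your timing exact.

Not every lab finds density unimportant, and a modest effect remains possible. Test 10^7, 10^8 and 10^9 cfu/mL together on both finishes with three independent cultures, and look for a trend in R. State the increased inoculum in your report.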